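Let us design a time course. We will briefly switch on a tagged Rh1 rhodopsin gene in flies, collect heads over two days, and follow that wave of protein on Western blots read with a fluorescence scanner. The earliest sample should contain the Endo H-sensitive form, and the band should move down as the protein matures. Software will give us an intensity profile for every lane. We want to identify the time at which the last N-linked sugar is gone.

Calibrate the endpoint with two digests of the early sample, and include a lane in which they are mixed. Take one aliquot to completion with Endo H and another with PNGase F, supplying nonionic detergent first so that SDS does not inhibit the latter. Equalize the buffers, stop the reactions, and load untreated material, each product and the mixture in adjacent duplicate lanes. You are looking for two reproducible peaks in the mixture's profile.

Why not just wait until the band reaches a PNGase F marker? If the gel cannot separate one sugar from none, the band could arrive there with a sugar still attached, however precise your scanner is.

Endo H leaves one GlcNAc, and its Rh1 product can lie slightly above the PNGase F product. We suspect that sugar, although PNGase F also adds charge by converting asparagine to aspartate. The evidence is sparse, and separation depends on the gel.

With two peaks, find the first time point that matches the PNGase F product and shifts with neither enzyme, then confirm it by mass spectrometry. With one peak, assign no endpoint from that blot.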